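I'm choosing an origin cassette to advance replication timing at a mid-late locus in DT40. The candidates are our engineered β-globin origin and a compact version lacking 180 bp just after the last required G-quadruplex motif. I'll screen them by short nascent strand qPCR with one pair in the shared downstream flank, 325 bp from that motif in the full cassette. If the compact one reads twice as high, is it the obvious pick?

**Best answer:** Not on that number. Your amplicon would sit only 145 bp from the motif in the compact cassette. In DT40, the shortened β-globin origin reads about twice as high there as at the original spacing.

Give the compact cassette its own primers about 180 bp further into the flank, so both are measured near 325 bp. Calibrate each pair on genomic DNA from the corresponding line. Expect most of the advantage to vanish, leaving an active origin about as strong as its parent. Choose using those readings, and if they are similar, let cassette size decide.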